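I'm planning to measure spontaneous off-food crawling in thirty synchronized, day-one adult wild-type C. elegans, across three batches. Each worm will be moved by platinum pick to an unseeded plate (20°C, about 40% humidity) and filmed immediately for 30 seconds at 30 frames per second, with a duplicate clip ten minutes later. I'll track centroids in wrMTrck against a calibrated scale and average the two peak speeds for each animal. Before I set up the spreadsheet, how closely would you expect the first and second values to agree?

Averaging assumes that both clips sample the same behavioural state. The first, however, begins just after the worm has been prodded, lifted and set down. That mechanical stimulus provokes an escape response, with faster crawling that subsides over a few minutes. A 30-second clip falls entirely within it, and peak speed selects its strongest burst. By ten minutes, the worm has largely settled into off-food local search. For averaging to be harmless, this shift would have to be small beside ordinary clip-to-clip variation, which is unlikely.

Centroid jitter also inflates peak speeds at 30 frames per second. It affects both clips, however, and smoothing over about half a second should keep it minor. Drying is unlikely to matter much over ten minutes on covered agar.

The first value should therefore be systematically higher in most animals, as a rough estimate by tens of percent and possibly twofold. The clips are not duplicates, and their average would mix escape with spontaneous crawling. Keep separate spreadsheet columns for the post-transfer and ten-minute values, and use the latter for spontaneous speed. For a true duplicate, record two closely spaced clips after a fixed ten-minute recovery, without disturbing the plate.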